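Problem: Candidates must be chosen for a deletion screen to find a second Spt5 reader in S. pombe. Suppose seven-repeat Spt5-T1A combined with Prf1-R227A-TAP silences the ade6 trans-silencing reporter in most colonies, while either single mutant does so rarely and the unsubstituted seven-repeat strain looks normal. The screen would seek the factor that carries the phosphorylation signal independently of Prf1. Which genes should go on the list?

Likely fault: The screen assumes a second pathway that these counts cannot establish. Cutting Spt5 from eighteen repeats to seven adds a third mutation, and the strong synergy depends on it. With all eighteen repeats, the double mutant resembles the singles. A normal-looking short control does not reveal this.

Remedy: Before choosing genes, synthesize T1A in all eighteen repeats and install it at the endogenous locus. At both lengths, compare the unsubstituted control, each single and the double. Include wild-type Prf1-TAP with every array, since tagging can imitate the point mutation. The short, unsubstituted array with Prf1-R227A will show whether shortening is enough for synergy without T1A.

Plate about 1,000 cells per genotype in three or four replicates and report intervals. With negligible background and single-mutant frequencies a and b, compare the native-length double with max(a, b) for epistasis and a + b − ab for independence. Weigh binding evidence and a second phenotype too.

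Decision: Hold the screen. When the synergy disappears at eighteen repeats, withdraw the separate-pathway claim that justified it.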